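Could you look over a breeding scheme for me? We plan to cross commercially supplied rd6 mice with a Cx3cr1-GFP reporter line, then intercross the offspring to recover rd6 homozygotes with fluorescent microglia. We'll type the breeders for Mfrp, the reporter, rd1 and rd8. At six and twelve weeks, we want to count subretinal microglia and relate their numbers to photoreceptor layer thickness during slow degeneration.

Your panel checks Pde6b only for rd1, in exon 7. Commercial rd6 mice can also harbor rd10, in exon 13, and your intercross could make it homozygous. Those animals lose the outer nuclear layer by six weeks, so you would be counting microglia in a much faster disease. Scanning pups by OCT at four and six weeks reveals homozygotes but leaves carriers unrecognized. Before the first cross, Sanger sequence exon 13 in breeders from both lines, looking for c.1678C>T on the coding strand. Build the reporter stock from C/C animals only.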